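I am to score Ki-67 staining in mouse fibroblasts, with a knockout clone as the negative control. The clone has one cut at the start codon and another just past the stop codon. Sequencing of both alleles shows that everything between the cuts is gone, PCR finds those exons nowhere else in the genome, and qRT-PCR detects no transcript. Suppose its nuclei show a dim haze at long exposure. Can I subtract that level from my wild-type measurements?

A dim knockout makes me ask what is left to translate. If only the start codon had been removed, or the frame shifted just after it, surviving mRNA could still supply a little Ki-67. Using that clone as a blank would then subtract real protein.

But this clone has lost the whole coding region, and both the DNA and the RNA have been checked. Nothing remains that could encode the epitope, so the haze is background. I will stain and image the clone alongside the wild type and subtract its level as usual.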